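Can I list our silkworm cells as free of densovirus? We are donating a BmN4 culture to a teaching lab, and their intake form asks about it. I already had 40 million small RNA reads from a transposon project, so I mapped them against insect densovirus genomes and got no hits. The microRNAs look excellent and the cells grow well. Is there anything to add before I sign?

Write "undetermined; no viral small RNAs detected" for now. Your reads show what the silencing pathways processed, which can omit a resident virus. In mosquito cells, one densovirus-infected stock can make abundant viral small RNAs while another of the same line makes none. The evidence is thin and may not extend to silkworms, so check your culture directly. Run PCR on extracted DNA for two viral regions and a host gene, with positive and no-template controls. A confirmed positive overrides your mapping. Sign "virus not detected" only after a controlled negative.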